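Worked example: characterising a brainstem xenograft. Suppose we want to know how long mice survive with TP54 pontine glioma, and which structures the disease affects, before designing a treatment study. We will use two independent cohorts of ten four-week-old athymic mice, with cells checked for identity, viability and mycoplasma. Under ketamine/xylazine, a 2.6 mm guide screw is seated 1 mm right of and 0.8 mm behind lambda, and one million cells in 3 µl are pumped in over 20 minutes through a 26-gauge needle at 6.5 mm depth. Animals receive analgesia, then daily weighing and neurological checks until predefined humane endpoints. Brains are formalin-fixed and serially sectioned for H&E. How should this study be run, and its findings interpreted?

Let's start with what we are comparing. We will judge these brains against normal anatomy, but our mice have also received a screw, a needle and 3 µl of fluid. Both cohorts share those insults, so agreement between them would not cancel any surgical damage.

Could that damage pass for disease? A 26-gauge needle is about 0.46 mm wide, and we are infusing at a gentle 0.15 µl per minute. We expect a narrow track and some local swelling, with any deficits appearing immediately and easing over days. To mislead us, the injury would have to cause delayed, progressive decline or resemble a spreading cellular mass. A healed track, with gliosis and perhaps haemosiderin, does neither, and H&E readily separates it from sheets of atypical, dividing cells. The opposite side helps as a reference, and a sham cohort is not essential for this descriptive aim.

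We should also consider whether cells could reflux along the track or enter the fourth ventricle, placing tumour somewhere it never invaded. Slow infusion limits this, as does pausing before withdrawing slowly. Some deposits may still occur, but serial sections let us see whether they follow the track or CSF surfaces, or extend continuously from the pons. They would qualify our account of spread without erasing the main lesion.

So we can run the study as planned, keeping the depth reference and humane endpoints consistent. We record perioperative losses separately, plot Kaplan–Meier curves from implantation to endpoint for each cohort, and map tumour in every brain. We expect recovery from surgery, followed in engrafted mice by progressive weight loss and neurological signs with a tumour centred on the pons. We can attribute that decline, and the infiltration and distortion around the mass, to tumour growth, and use the median survival and its spread to time the treatment study.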